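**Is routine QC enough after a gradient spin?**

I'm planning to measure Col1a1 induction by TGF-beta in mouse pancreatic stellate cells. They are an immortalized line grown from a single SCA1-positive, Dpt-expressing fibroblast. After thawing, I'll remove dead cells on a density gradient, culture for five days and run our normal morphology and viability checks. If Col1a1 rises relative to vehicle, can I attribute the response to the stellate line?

**Best answer**

A hasty verdict of "mixed culture," prompted by the gradient and the five days of growth, would assign part of your response to cells that are not in the flask.

That verdict belongs to primary preparations. When pancreata from young female mice are digested and separated on a gradient, the day-5 stellate cultures contain mesothelial cells from the covering of the organ. The customary EPCAM and CD45 checks miss them, so a bulk measurement reflects two cell types.

Your cells all descend from one identified fibroblast. Whether mesothelium gets into primary cultures by matching the density of stellate cells or by growing from a small carry-over, it has to be present in the starting material. You are loading only a clonal line, so there is no mesothelium to collect or expand. Your spin simply separates living cells from dead ones.

Go ahead with your normal checks, treat with TGF-beta or vehicle, and normalize Col1a1 to your usual reference genes. Report an increase as the response of your stellate line.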